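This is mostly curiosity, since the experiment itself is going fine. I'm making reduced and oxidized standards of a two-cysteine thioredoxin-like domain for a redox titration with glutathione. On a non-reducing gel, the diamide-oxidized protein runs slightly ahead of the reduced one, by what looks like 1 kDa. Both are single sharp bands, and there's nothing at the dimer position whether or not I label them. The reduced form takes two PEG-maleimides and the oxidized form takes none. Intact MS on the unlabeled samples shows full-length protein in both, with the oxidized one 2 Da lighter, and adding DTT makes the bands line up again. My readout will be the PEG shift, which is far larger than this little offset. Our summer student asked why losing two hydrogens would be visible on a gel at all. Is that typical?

Yes, that's typical of an intramolecular disulfide. The gel is detecting a change in shape, and the two missing hydrogens contribute essentially nothing. For your student, I'd explain it this way:

1. SDS unfolds proteins and coats them with negative charge, and the gel then sieves them by how bulky they are. Migration tracks mass only because most unfolded chains behave alike.

2. A disulfide ties two points of the chain together, and SDS cannot break it. The oxidized protein stays a little more compact, and may also retain some local structure or bind SDS slightly differently.

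3. The more compact form usually passes through the gel faster. Read against the ladder, that looks like losing 1 kDa, although the real loss is 2 Da. DTT opens the loop, so the bands line up again.

The size of the offset depends on the protein. Widely separated cysteines tend to give larger shifts, while the closely spaced pair in a thioredoxin active site often gives a small one or none that you can see.

Your mass, labeling and DTT results all agree with clean reduced and oxidized standards, so go ahead with the titration using the PEG shift.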